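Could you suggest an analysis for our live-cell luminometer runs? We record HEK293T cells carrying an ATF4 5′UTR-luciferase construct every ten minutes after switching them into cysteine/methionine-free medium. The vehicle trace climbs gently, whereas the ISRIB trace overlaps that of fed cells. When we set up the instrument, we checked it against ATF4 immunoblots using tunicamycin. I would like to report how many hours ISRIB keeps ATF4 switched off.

Harvest parallel dishes for ATF4 immunoblots at several points along the trace. Without these amino acids, ISRIB can hold the weakly induced reporter at baseline even though the native protein is only partly suppressed. Frequent readings cannot reveal that, and your tunicamycin check does not transfer.

At each harvest, compute (starved − starved with ISRIB)/(starved − fed) separately for light and band intensity, skipping times when the denominator is close to noise. Take the duration of suppression from the bands. The gap's size and time course are not established, so you will have to measure both.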